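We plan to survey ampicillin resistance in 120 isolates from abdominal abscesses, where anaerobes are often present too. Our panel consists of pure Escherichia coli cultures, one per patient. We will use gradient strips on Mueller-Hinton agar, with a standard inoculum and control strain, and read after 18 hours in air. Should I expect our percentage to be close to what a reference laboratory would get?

A rate obtained with a simpler test is only as good as that test's detection of true cases, so it is fair to ask. With penicillin and fastidious anaerobes or Capnocytophaga, strips can read too low and make resistance seem uncommon. The reason is unknown, but the warning belongs to those organisms and that drug.

Whatever else lived in the abscesses, you are testing E. coli, a fast grower, under the standard aerobic conditions for which ampicillin strips are well validated. Its resistance also usually comes from beta-lactamases that put the MIC far above the breakpoint. Expect close agreement with the reference laboratory. Run the strips with your usual control, and report the percentage and its confidence interval as they stand.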